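An oddly coloured distractor keeps appearing at one spot on a screen, and viewers learn to ignore it. The time they save is scored as learning. Yet easily distracted people have more time to save, so they can seem the better learners.

In brain imaging, smoothing that stops at anatomical boundaries averages fewer image elements than ordinary smoothing of equal width. If the accuracy score punishes blur, it can win just by blurring less. Each score rewards something besides its advertised property.

**Exercise**

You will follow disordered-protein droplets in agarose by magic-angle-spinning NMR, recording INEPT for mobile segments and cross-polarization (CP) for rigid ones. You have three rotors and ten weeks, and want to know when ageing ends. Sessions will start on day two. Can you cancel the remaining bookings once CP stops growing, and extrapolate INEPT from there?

**Solution**

Extrapolating assumes that a signal depends on amount alone, but any second influence can move it while the amount stands still. Like distractibility or lighter blurring, faster molecular motion raises a score, here the INEPT area. Stopping early could hide continued ageing, and a later reading could be mistaken for extra liquid.

Over weeks, INEPT can grow and sharpen even after CP has plateaued, probably because the protein that remains liquid tumbles faster. Findings differ among laboratories, so keep the bookings and find out. Move the first session to immediately after packing and repeat it over two days, because solid can appear within hours. Continue through weeks five and ten, allowing about 10% intensity uncertainty between sessions. Track linewidths and transverse relaxation times to test for faster motion, and give each signal its own curve, with no forced INEPT decay.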